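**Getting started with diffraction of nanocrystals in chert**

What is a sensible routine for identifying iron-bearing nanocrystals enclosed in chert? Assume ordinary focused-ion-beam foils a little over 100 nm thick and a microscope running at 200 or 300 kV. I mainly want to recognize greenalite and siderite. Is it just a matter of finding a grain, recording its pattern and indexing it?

Add one step: leave the beam on the area until the quartz spots fade, and index a pattern recorded after that. Otherwise you risk treating quartz reflections and double-diffraction spots as part of the inclusion. In one chert, and possibly others, quartz reportedly drops out at these voltages while both your minerals continue to diffract. The recipe is workable, although it has not been shown to beat low-dose diffraction.

The quartz is damaged for good, so get what you need from it beforehand. Then set your dose on an unimportant grain by taking timed patterns at the same tilt and flux. Its own reflections should remain while quartz turns into a diffuse halo. If they weaken beyond recovery by slight retilting, spacings change or appear, or quartz stays even at higher flux, use low-dose nanobeam diffraction on foil-spanning grains.

Well-oriented greenalite shows a 7.2 Å basal spacing and a superlattice of around 23 Å. Pair both with X-ray spectra from grains passing right through a roughly 70 nm foil.

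Start your first session with the spare grain, and let its dose guide the rest.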